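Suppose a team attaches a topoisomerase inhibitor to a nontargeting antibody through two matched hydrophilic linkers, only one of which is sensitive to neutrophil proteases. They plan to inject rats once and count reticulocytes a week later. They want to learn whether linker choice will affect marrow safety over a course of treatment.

**Would equal counts settle the matter?**

No. One such stereoisomer pair carrying monomethyl auristatin E looks alike then in female Sprague-Dawley rats, yet repeated dosing depletes marrow far more with the sensitive linker.

**Must this payload behave likewise?**

No, but that precedent makes it worth checking.

**What should the team do?**

They should dose intravenously on days 1, 8, 15 and 22, alongside vehicle, adapting the auristatin conjugates' 10 mg/kg to their payload. They should then decide from neutrophils and reticulocytes on days 23 and 29 and marrow histology on day 29.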